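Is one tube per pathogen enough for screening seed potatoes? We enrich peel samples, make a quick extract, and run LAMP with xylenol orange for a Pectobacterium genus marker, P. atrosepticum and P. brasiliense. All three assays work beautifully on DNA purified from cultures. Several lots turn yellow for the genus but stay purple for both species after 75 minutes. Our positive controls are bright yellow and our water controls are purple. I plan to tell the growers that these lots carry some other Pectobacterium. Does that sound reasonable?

Retest those extracts for both species by qPCR or buffered LAMP before telling them that. Another species is plausible, but purple only shows that the mixture did not become acidic enough. It has to move from roughly pH 8.5 to under 6.7, and modest amplification may stop short. One primer set can suffer this in peel extract while the rest work, so neither your genus tube nor your culture DNA rules it out.

To learn which tubes you can trust alone, do the following.

1. Obtain peel that tests free of your targets. For each target, prepare replicate portions with a tenfold series covering 1 to 10,000 CFU, plus blanks. Put them through your whole enrichment and extraction, since the real extract is what you need to challenge.
2. Get three readings from each portion: the colour, a gel of that reaction, and the independent assay. Keep opened tubes far from where you prepare mixes.
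3. Compare the limits separately for each primer set. Purple with a LAMP ladder is a failure of the readout. If only the independent assay finds the target, amplification itself is probably poorer. Either way, a worse colour limit marks that set as needing backup. Watch the slowest set closely.
4. Try extending weak sets to 90 minutes, and test dye concentrations across 0.03–0.12 mM with barely positive samples, where surplus dye can hide a change. Validate any adjustment and make sure the blanks remain purple.
5. As real lots come in, work out what fraction of qPCR positives also turn yellow, with a confidence interval. A handful of agreements cannot establish equivalence.

I cannot say how large the loss will be in potato, and there may be none. Sets that equal the reference in peel can stand alone. For the others, confirm purple results or report them as "not detected by colour, unconfirmed".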